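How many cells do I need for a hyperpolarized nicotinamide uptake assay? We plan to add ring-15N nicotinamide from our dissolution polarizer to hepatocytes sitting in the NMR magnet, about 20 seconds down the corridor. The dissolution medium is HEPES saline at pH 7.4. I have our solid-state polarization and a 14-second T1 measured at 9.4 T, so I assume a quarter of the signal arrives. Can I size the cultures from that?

Not yet, because your signal budget is probably hundreds of times too generous. In the corridor's weak field, neutral T1 is roughly 2.5 seconds, and exp(−20/2.5) leaves under 0.1%. Extra cells won't make up for that.

Carry the substrate at pH 12–13 instead. Make the solvent from ordinary water, 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13, and check the pH after dissolution. You won't need a carrier magnet or protective agent. Don't settle for pH 8, since the lifetime goes on lengthening many units beyond the pKa of 3.35. Skip D2O too, as it won't save a neutral sample and costs both T1 and polarization in an alkaline one.

Your cells need physiological pH, so mix in pretitrated acid thoroughly at the magnet, immediately before delivery. A few seconds of shaking in the stray field can cost most of your polarization.

Labs report mixed results, and that low-field T1 is an indirect estimate. Rehearse the whole sequence without cells, then size your cultures from the signal left after neutralization.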